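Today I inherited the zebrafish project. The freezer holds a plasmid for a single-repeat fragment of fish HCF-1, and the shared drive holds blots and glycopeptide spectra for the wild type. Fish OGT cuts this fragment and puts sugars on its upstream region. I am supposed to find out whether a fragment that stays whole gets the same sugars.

My instinct is to swap the cleavage glutamate for glutamine, but OGT could then dock and stay stuck, depriving nearby sites of enzyme. I would wrongly blame lost cleavage. I'll change the docking threonines to alanine instead, confirm with a repeat deletion, and check that both stay whole. If their glycoform proportions match wild-type precursor and product, cutting hardly matters. Trapping is only an inference from human fragments, so I'll compare binding, glutamine mutant included, with UDP-GlcNAc present. I also need the fish upstream region to bind OGT alone, or I could be measuring lost recruitment.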